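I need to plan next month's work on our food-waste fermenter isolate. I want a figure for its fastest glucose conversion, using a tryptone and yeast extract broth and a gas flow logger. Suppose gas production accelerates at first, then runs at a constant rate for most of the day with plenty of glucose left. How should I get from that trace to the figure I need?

Normally I'd average the flat stretch, but that might only measure what my broth allows. *Clostridium ljungdahlii* levels off like this in rich YTF medium because iron runs short. For my isolate, that's a possibility to test. I'll divide one growing preculture among four cultures, give two 20 µM iron(II), and track OD, pH and glucose until they finish. Faster completion or higher OD would point to iron. An unchanged plateau would send me to buffering, product inhibition and other nutrients. I'll choose my figure after that comparison.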